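An inactive control is meant to show what a preparation does when just one activity is missing. For the yeast lipid pump Drs2p, people commonly mutate the aspartate that gets phosphorylated. Unfortunately, both subunits then become scarce, possibly because they associate less well. Another inactivating mutation gives normal yields.

The general point is that a change has consequences beyond the one you designed, and your comparison includes them all.

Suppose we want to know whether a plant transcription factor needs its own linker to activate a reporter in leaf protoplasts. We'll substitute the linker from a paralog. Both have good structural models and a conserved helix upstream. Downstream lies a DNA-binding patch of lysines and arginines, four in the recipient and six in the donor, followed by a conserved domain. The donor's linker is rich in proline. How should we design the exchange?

Notice that we must cut beside a functional element that isn't the same size in both parents, which makes it easy to alter two things while intending one. With the pump, the unwanted change was abundance. Here, by a quite different route, it would be the basic patch. Count back from the conserved domain, and two donor charges arrive disguised as linker. If they weaken activation, you'll overestimate the linker. That is only a possibility in this protein, although a single arginine imported this way probably explains why an Oct4 chimera loses all its reprogramming activity instead of some.

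So mark the full patch separately in each parent. Align the patches at both ends, placing a two-residue gap inside the recipient's. Begin the donor segment after the last equivalent residue of the upstream domain, finish immediately before the donor's patch, and continue from the first residue of the recipient's. Let the length change if it must. Finally, read through both junctions and make sure the patch contains just its original four residues.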